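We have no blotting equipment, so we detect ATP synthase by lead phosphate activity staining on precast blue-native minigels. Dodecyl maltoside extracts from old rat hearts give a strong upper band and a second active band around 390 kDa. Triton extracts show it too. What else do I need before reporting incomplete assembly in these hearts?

Reporting now could blame the hearts for damage done by Coomassie G-250, which can release active F1 from Fo. Both detergents were tested with that dye present, so neither excludes it.

Base the claim on high-resolution clear-native gels. Use Coomassie-free loading and running buffers, adding 0.05% deoxycholate and 0.02% dodecyl maltoside at the cathode. Stain as before and judge by position, since both the 610 kDa holoenzyme and free F1 hydrolyse ATP. The splitting is variable and only qualitatively documented, so compare one extract across both systems. A lower band confined to the blue gel is probably artificial.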